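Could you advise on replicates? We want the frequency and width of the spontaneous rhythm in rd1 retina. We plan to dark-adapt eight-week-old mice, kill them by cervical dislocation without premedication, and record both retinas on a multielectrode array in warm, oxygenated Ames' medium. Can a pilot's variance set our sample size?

With any baseline, I first ask what else touches the tissue, because an aid to measurement can alter every sample alike. The stain SiR-actin, for instance, can deform the live cells whose shapes it reveals. In living rd1 mice the concern is urethane anaesthesia, which drags a broad 10-15 Hz peak down to a sharp one near 7-8 Hz. A pilot would then describe a drugged rhythm.

That requires the drug to reach the retina, however, and your animals receive none. Go ahead with the pilot as planned. Average channels within each retina and both retinas within each mouse, then use the standard deviation between mice to choose the number that gives your desired precision.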